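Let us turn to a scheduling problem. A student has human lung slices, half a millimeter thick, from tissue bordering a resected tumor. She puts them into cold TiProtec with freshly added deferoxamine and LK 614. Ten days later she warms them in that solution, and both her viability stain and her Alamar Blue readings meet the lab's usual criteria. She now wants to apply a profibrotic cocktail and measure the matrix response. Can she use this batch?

Yes, she can. Some of you will remember that those two iron chelators can work against lung slices, but recall the circumstances. The tissue has to have been cold for longer than two weeks. At three or four weeks, after warming in the storage solution, you might get only a half to a fifth of the activity you would have had without them. A live/dead stain will not show you that, because it reports on membranes.

Now look at her calendar. She stored the slices for ten days. Up to a fortnight, both formulations preserve metabolism and fibrotic responsiveness about equally, and she has already checked function after warming.

So she runs the ordinary experiment. She moves the tissue into culture medium, randomizes punches from each slice to cocktail or vehicle, and compares matrix markers within each donor. Our knowledge of stored slices is still modest, and that vehicle comparison will confirm whether hers respond. She has no reason to discard the batch or reformulate the next one.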